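An attempt to disable something often just weakens it, and in the right circumstances a weak remainder does a great deal.

Biochemists can block a protein's pairing surface by attaching a tail that mimics its partner. As a control, they give the tail a mutation known to ruin pairing. That supposedly inert tail can still block completely, probably because being tied beside its target makes up for its poor grip.

Researchers recording from white blood cells replace chloride with a larger ion to eliminate current through chloride channels. The substitute passes poorly, but it passes. Because the current they want to study is small, the leftover flow can seriously inflate it. In each case, the remainder has to be judged where it acts.

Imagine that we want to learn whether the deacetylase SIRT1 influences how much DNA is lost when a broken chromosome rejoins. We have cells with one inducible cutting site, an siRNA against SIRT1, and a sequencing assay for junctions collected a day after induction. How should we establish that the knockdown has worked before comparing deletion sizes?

Like the mutation and the substitute ion, siRNA leaves a remainder. What probably magnifies it here is the tiny demand of a single break. If leftover SIRT1 meets that demand, the junctions will resemble those of controls and a real role could be missed. The customary evidence, a faint western band and increased acetylation of the substrate p53, cannot exclude this. Both can look excellent while substantial SIRT1 still reaches the break, sometimes late.

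We should validate at the site, using chromatin immunoprecipitation to measure SIRT1 and the histone mark it erases, H4K16ac. Primers belong beside the cut, so that broken molecules count. We need samples before induction, at its close, and about 4, 16 and 24 hours later, with IgG, total histone and non-targeting siRNA controls. SIRT1 should remain near background and the mark should remain elevated throughout. If the protein turns up instead, we should move to a knockout, degron or inhibitor and recheck local function before interpreting unchanged junctions.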